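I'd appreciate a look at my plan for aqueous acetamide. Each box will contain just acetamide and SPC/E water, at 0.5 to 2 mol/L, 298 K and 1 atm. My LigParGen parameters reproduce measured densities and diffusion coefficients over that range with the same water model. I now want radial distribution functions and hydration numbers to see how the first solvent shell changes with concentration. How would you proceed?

Your parameters are a reasonable choice for this job. LigParGen does cause trouble for urea, where its output differs substantially from tabulated OPLS-AA and makes concentrated solutions too dense. Your boxes contain no urea, and your model already matches density and diffusion under the conditions you will use. Those are the solution checks that would expose such a problem, and you aren't asking anything about a crystal.

Equilibrate each concentration at constant temperature and pressure until density and energy settle, keeping your existing cutoffs and electrostatics settings. Run a few independent production trajectories. Calculate radial distribution functions from the solute's oxygen and nitrogen to water oxygen.

For each hydration number, integrate 4πρr²g(r) from zero to the first minimum, where ρ is the number density of water in that box. Use a consistent shell definition across concentrations, and estimate uncertainty from the spread between runs. Keep your LigParGen parameters and start production.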